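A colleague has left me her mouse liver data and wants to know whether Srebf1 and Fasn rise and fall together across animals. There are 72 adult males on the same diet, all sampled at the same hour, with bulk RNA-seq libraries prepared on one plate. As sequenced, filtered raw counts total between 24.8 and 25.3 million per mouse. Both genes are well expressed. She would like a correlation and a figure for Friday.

I'll normalize with TMM as usual and correlate the two genes' log expression. Scaling can mislead when library sizes vary and genes' counts fail to follow in proportion, because the leftover trends can create or mask correlations, even on one plate. That calls for testing each gene against library size and correcting gene-wise. Here, though, the totals differ by only about 2%, leaving practically no spread for such trends to act on. No extra correction is warranted. She will get the Spearman coefficient, its confidence interval and a scatterplot.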